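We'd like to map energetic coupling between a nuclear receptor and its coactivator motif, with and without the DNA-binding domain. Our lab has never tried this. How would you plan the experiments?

I'd use double-mutant cycles measured by fluorescence anisotropy, comparing the ligand-binding domain alone with a construct that also includes the hinge and DNA-binding domain. Test the longer one with and without its response element.

First establish reproducible wild-type Kds, using about 5 to 10 nM labeled coactivator peptide and saturating agonist. Check oligomeric state, and include RXR if your receptor needs it.

Then pilot six receptor mutants, including two surface controls, against the parent peptide and one variant that binds three to ten times more weakly. Try flanking substitutions, since replacing motif leucines often abolishes binding.

Measure each cycle's four Kds together on three days. Coupling is RT times the natural log of the ratio of the two fold changes. If labeled variants are too costly, use competition with unlabeled peptides.

Peptide length or dye position may alter coupling even at similar affinity. Repeat key cycles and controls in both constructs with a longer, natively extended peptide, and report any difference that vanishes as peptide-specific.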